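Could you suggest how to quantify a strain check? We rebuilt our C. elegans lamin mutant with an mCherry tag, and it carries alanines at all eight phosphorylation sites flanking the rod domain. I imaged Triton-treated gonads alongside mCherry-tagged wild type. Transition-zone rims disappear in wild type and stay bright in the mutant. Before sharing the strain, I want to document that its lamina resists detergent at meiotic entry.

Rims vanish when phosphorylation at meiotic entry loosens lamin enough for detergent to remove it. Partial mutants can keep enough phosphorylation to wash out normally, and they then need rim-to-interior measurements in unextracted gonads. Your strain lacks all eight sites and visibly retains lamin, so extraction answers your question.

Subtract background, express transition-zone rim intensity as a percentage of mitotic rim intensity in each gonad, and compare strains using gonads as replicates. If the numbers confirm higher retention in the mutant, report it as detergent resistant.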